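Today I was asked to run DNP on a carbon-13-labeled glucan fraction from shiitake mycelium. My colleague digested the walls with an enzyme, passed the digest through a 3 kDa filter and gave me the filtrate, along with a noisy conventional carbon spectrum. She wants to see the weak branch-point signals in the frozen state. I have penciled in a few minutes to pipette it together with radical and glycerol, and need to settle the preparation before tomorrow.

DNP signals arise when microwaves transfer polarization from radicals to nearby protons, which pass it on to carbon. With intact mycelium, the radical may not get close enough unless I grind the two together. This sample has passed through a 3 kDa filter, so it consists of small dissolved fragments with no wall left to penetrate.

Pipetting will do. I will bring it to 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume), load the rotor and cool to about 100 K. After the usual on/off check on the anomeric peaks, I will start acquiring.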